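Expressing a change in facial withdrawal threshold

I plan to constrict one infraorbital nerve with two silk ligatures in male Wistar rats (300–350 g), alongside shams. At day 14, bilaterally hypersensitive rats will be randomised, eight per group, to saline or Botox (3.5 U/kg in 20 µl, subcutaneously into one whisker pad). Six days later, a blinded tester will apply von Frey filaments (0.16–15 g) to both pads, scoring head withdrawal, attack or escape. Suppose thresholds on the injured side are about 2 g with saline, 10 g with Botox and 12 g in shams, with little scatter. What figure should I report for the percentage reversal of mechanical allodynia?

I need to define reversal against the deficit that the injury created. Saline-treated rats sit 10 g below shams, and Botox recovers 8 g of that. Before calling this relief of allodynia, though, I should ask whether the rats could simply be less able to respond.

Botulinum toxin can spread and weaken muscles, which would raise a withdrawal threshold without relieving pain. Here each rat receives only about 1.1–1.2 U, in a small volume. Generalised weakness in rats usually takes several times this dose per kilogram, and a spurious fivefold rise in threshold would require substantial impairment. The injected whisker pad may well be weakened, but head withdrawal, attack and escape depend on neck, jaw and limb muscles. I therefore doubt that weakness explains much of the change. Nor would improvement on the opposite side establish systemic spread, since the toxin can affect central sensitisation.

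I also wonder about the scale. The 15 g cutoff is close to the sham value, and if many shams never responded, their threshold would be underestimated and the reversal inflated. With values clustered around 12 g, that seems minor. Filament forces are spaced roughly logarithmically, and calculating on log thresholds would give about 90%. That changes the number modestly without changing the conclusion, so I would simply state the scale used.

I would report about 80% reversal of mechanical allodynia on the injured side, six days after injection, calculated in grams as 100 × (10 − 2)/(12 − 2). I would give the three group thresholds and a confidence interval alongside it, and calculate the opposite side separately against its own saline and sham values.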